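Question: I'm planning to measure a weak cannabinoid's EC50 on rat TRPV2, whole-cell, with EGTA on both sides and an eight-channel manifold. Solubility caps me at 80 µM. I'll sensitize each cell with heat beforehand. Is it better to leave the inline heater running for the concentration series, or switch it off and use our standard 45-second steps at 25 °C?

Best answer: Your fit will assume that every point has stopped changing. A pretreatment can make any signal large without making it fast enough for that, and a healthy amplitude makes the shortfall easy to overlook. Here the pretreatment is heat. For reasons not established, primed TRPV2 can still be well short of steady state after minutes in a weak agonist at 25 °C. Your 45-second steps would then underestimate the currents, and your EC50 would partly reflect your valve timing.

So leave the heater on. Give just one ramp to about 60 °C in agonist-free solution, then maintain 42 °C, which is below the heat threshold. This is a working value supported by few cells, so watch for a plateau at each ascending concentration. Subtract the primed warm baseline before fitting, and call the EC50 unresolved if the curve is still steep at 80 µM.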